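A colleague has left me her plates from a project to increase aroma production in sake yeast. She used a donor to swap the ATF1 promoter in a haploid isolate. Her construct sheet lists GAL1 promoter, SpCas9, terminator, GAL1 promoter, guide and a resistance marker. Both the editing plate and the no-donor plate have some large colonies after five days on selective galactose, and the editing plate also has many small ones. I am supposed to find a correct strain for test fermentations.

The second GAL1 promoter on her sheet is the detail that matters. Two copies can recombine, probably leaving resistance intact while disabling editing. That could account for the large colonies on both plates, so I cannot blame the guide yet. It also means the healthiest-looking transformants are my weakest candidates, because working Cas9 and break repair slow cells regardless of the edit.

I will go for a dozen small colonies with space around them, marking down sizes before streaking. A handful of large ones will serve as a comparison, as evidence beyond a few similar plasmids is lacking. All get PCR across the swap from outside the homology arms, and only clean positives get sequenced.

If I need another round, the edited fraction p among the small ones tells me to screen ln(0.05)/ln(1 − p), rounded up, for a 95% chance of a positive. That would be fourteen at p = 0.2.

Once plasmid-free, the strain should keep pace with its parent. If it lags, I will investigate petite status and the swap itself.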